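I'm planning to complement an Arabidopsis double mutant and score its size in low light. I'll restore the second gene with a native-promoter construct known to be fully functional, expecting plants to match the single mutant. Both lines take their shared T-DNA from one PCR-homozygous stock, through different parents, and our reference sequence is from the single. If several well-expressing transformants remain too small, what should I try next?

Most people would blame the construct, but yours is functional and would be well expressed.

Look instead at your benchmark, a relative assumed to match in everything you haven't restored. Branches of a family can inherit different hidden variants, and repairing the known difference leaves those untouched. If your double alone has a growth-limiting duplication, complete complementation would look partial, and you could waste months on new promoters.

Lines from one homozygous stock can differ by a large rearrangement adjoining the T-DNA, probably because the stock was structurally mixed. How often is unknown, but PCR and routine growth can both miss it, and your single's sequence doesn't clear the double.

So get long reads from the current seed of each line, assemble them separately, and examine depth for several hundred kilobases on both sides. If a variant appears, screen the transformants and parental stock by breakpoint PCR, and rebuild the double with an independent allele of the shared gene.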